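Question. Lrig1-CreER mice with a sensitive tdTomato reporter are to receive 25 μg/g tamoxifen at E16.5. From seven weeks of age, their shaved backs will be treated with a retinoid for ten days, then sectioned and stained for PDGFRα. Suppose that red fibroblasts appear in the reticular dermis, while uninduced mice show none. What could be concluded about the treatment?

Model answer. Any claim of movement would infer the cells' starting place from a single label. Labels judged exclusive under one set of conditions can include further populations under another, so that one cell type is credited with what belongs to several. Thus an antibody intended to deplete CD4 T cells can itself restrain a myeloma, probably because the tumour shares the target.

Here the intended population is upper dermal, and the possible additional one is reticular. If reticular cells are red anyway, an inactive drug would appear to cause migration or a change of fate. The uninduced mice address leakiness, but say nothing about the reach of induced label.

No treatment effect can therefore be concluded. Efficient Lrig1-CreER induction at E16.5 labels reticular fibroblasts without any treatment, along with abundant dermal sheath cells and occasional Sca1+ cells in the adipocyte layer. This may reflect recombination in weak expressers or subsequent mixing. The experiment needs identically induced, vehicle-treated mice at the same hair cycle stage. For each animal, divide red PDGFRα+ reticular cells by all PDGFRα+ reticular cells, scoring sheath separately. Only a difference from that baseline can be attributed to the retinoid.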